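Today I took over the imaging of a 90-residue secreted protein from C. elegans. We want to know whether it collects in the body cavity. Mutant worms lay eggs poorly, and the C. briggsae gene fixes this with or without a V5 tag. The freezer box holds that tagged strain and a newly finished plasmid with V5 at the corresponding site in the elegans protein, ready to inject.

I must treat this plasmid as untested. A tag that spares one small protein can abolish its ortholog's activity, even while the fusion reaches the correct place. I will count eggs against wild-type, mutant and untagged-rescue controls before trusting any staining. Since complete failure is possible, I will try a smaller tag and another site in parallel, and keep the briggsae fusion to image as a clearly labeled surrogate. Whichever I use, I will check its location against the untagged elegans protein with an antibody validated on null worms.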